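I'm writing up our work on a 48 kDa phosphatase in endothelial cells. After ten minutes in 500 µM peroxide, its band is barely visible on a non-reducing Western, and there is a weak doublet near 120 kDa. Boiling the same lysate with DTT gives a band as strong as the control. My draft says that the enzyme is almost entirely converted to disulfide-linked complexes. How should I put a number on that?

Your doublet is weak, although the band it supposedly replaced was strong. That mismatch suggests that much of the phosphatase may still run at 48 kDa in a form your antibody misses. Boiling with DTT would both reveal that form and dismantle complexes, so the recovery cannot support your sentence. Get the number from a diagonal gel.

1. Give treated and control cells 100 mM NEM for five minutes before lysis.
2. Mix ladder into the lysates and run duplicate non-reducing lanes slowly. Blot one set directly.
3. Heat the other lanes, excised, in 500 mM DTT for 15 minutes at 65 °C. Titrate the DTT until recovery levels off.
4. Place each strip across a fresh gel, overlay reducing buffer, run and blot.
5. At 48 kDa, divide the signal that came from larger species by the total at that height, including the diagonal spot. Avoid saturated exposures.

That ratio approximates the complexed share, though very large species may be undercounted. Until you have it, describe only a DTT-reversible loss of monomer immunoreactivity accompanied by larger species.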